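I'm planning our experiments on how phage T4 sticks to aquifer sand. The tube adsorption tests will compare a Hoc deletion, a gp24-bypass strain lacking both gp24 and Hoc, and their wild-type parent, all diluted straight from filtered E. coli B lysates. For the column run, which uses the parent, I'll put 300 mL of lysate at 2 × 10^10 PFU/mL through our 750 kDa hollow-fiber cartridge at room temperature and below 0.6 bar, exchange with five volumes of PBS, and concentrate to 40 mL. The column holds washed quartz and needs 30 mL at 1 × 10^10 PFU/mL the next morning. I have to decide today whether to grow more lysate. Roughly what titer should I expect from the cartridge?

The starting lysate contains 300 mL at 2 × 10^10 PFU/mL, or 6 × 10^12 PFU. Perfect recovery in 40 mL would give 1.5 × 10^11 PFU/mL. The column needs 3 × 10^11 PFU altogether, so I only need five percent of the phage to come back infectious.

Could anything cost that much? T4 is about 200 nm long, with a head roughly 85 nm wide, far larger than the pores of a 750 kDa membrane. Passage through intact fibers should be negligible, even over five exchange volumes. Pumping can damage tails, but low pressure and a short run at room temperature make wholesale inactivation unlikely.

The capsid mutants give me a moment's pause, since altered vertices or missing Hoc could change stability or stickiness. However, they go straight from filtered lysate into the tube tests. Only the parent meets the cartridge, so their properties have no bearing on this yield.

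Moving gradually from broth into PBS should cause no osmotic shock, and the salt remains high enough that I would not expect the aggregation associated with very low ionic strength. One refrigerated night without added magnesium should also be tolerable. Residual host debris could bind some phage, but the starting titer already reflects exposure to it, and the concentration is only 7.5-fold.

That leaves adsorption to the membrane and liquid stranded in the loop. With just 40 mL of retentate, these could plausibly take a quarter to a half of the total, which still leaves at least ten times the requirement.

I expect about 1 × 10^11 PFU/mL, perhaps as low as 5 × 10^10, and I would not grow more lysate. I am very confident of having enough, though less sure of the exact titer. I would include a PBS rinse of the cartridge within the final 40 mL and plate dilutions that evening to set the morning's dilution.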